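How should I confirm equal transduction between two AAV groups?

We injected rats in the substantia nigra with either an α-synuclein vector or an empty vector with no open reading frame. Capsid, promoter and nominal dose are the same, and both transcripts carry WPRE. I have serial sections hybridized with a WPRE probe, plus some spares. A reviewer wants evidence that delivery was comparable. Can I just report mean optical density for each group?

Best answer: That comparison could make a well-delivered control look underdosed. Expect the empty vector to give weaker, punctate signal, while the coding transcript fills cells. RNA without an open reading frame probably stays in the nucleus or decays faster, so density reflects RNA handling as well as delivery. The gap can persist even when the empty vector's dose is higher and α-synuclein kills neurons.

Give the reviewer anatomical spread and, if needed, vector DNA.

1. Check that doses match by droplet digital PCR of both stocks. Titers from qPCR can differ from it roughly twofold.
2. Before scoring, state that faint puncta are compatible with equal delivery. Do not require equal density, normalize outcomes to it, or exclude rats by a shared intensity cutoff.
3. Use pilot sections and uninjected tissue to set a threshold that detects isolated puncta.
4. Outline the territory containing labeled cells across serial sections. Coverage is that territory's area within the nigra divided by total nigral area. Avoid positive-pixel area, which rewards filled cells.
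5. Record punctate or cell-filling patterns at high magnification with a nuclear counterstain. Compare density only among rats given the same construct.
6. For quantitative evidence of equal delivery, measure vector DNA in tissue collected before degeneration begins. This may require extra animals.

Weak puncta throughout the nigra are consistent with successful delivery, whereas absent or misplaced label suggests an injection or assay problem. A higher control dose should label a wider territory, but do not raise it just to match signal, since empty vectors can cause some gliosis at higher doses.

The evidence is narrow and supports only the direction of the difference. The mechanism is inferred, and the threshold, coverage and DNA steps are reasoned precautions, so inspect the pattern in your own sections. This expectation does not cover controls that encode a protein.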